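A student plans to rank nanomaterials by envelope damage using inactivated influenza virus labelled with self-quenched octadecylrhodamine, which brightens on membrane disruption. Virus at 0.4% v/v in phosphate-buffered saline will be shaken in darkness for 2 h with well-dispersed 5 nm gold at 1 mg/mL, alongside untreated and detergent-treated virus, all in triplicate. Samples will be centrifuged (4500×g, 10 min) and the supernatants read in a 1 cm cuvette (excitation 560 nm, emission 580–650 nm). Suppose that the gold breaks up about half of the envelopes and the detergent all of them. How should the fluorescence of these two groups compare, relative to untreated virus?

Let's start with the dye. If half the envelopes break, we expect roughly half the detergent's increase in fluorescence, provided light can get into and out of the cuvette.

So does the spin remove the gold? For a 5 nm gold sphere at 4500×g, Stokes' law gives roughly 1 µm per second, or under a millimetre in ten minutes. We need centimetres, so nearly all of it stays suspended.

Now we size up its absorption. Gold at 0.05 mg/mL has an absorbance approaching 1 near 520 nm. With twenty times that, we get very roughly 10 per centimetre at 560 nm and 5 near the emission peak. Over half a centimetre in and half out, we lose many orders of magnitude, whereas dequenching gains us perhaps tenfold. Gold's own fluorescence is negligible, and contact quenching would only lower the signal further.

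We should therefore see the detergent group well above untreated virus and the gold group far below it, near background, despite half its envelopes being broken. That loss is too large to correct reliably. Before ranking materials, we should add each to detergent-lysed virus and find a dilution, probably a hundredfold or more for gold, that restores the expected signal. If too little fluorescence remains, we need another readout, such as electron microscopy.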